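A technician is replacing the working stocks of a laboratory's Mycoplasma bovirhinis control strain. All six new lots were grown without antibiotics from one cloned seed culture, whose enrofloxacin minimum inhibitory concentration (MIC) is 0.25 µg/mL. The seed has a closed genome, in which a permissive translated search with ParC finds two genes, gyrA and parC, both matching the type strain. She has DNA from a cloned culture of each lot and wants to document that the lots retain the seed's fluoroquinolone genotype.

Question 1. Most people would start by sequencing gyrA and parC with type-strain primers. Is that sufficient here?

Yes, it is. That approach misleads when an isolate also carries parC′, a divergent homolog common among Japanese field isolates. A Ser80 substitution can then sit in parC′ while parC reads as wild type, so uncharacterized isolates need a separate reaction for it. However, a permissive translated search of a closed genome would reveal parC′, and this seed has only gyrA and ordinary parC. Every lot descends from that clone, so a third reaction would have nothing to detect.

Question 2. How should she carry out the check?

She should run separate gyrA and parC PCRs on each lot, with seed DNA as the positive control and water as the negative control. Products of 450–550 bp should cover GyrA codons 70–90 and ParC codons 67–87, numbered as in E. coli. She then sequences both strands, translates them with genetic code 4 and aligns them with the seed sequences. Mixed peaks call for recloning and repeating the test. A failed parC reaction is invalid and must also be repeated, because this strain is known to have the gene.

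Question 3. How should she interpret and confirm the results?

If both regions match the seed, she can record the genotype as unchanged and predict higher susceptibility. The wild-type parC read can be taken at face value because it represents the only homolog present. Substitutions at both GyrA Ser83 and ParC Ser80 would predict low susceptibility, while any other change would need an MIC to interpret. A changed lot should not serve as the control in either case. She should finish with the routine MIC check on a sample of the lots, expecting values within about one doubling dilution of the seed's. An unexpectedly high value warrants checking purity and identity. Otherwise, she can release the stocks.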